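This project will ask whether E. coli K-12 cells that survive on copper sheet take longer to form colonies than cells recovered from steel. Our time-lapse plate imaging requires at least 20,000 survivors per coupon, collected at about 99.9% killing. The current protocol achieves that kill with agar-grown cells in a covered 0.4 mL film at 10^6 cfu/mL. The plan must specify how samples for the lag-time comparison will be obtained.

We will inoculate at 10^8 cfu/mL, expecting density × volume × surviving fraction = 40,000 survivors. Although copper-binding calculations predict protection, log reduction on the metal appears roughly steady across 10^5 to 10^9 cfu/mL. Extending exposure to compensate would therefore risk leaving too few, more heavily stressed survivors. Contact time and agar pre-culture will remain fixed, as broth-grown cells die less readily. Because evidence is limited and mixed across laboratories, we will first verify the reduction at three densities in parallel, using three independent cultures, before comparing lag times.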